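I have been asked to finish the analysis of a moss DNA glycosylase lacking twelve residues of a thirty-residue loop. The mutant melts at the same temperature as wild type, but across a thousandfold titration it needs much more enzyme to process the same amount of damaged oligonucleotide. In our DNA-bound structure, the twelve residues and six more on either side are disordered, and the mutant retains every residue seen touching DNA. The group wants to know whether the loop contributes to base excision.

Before I write this up, I should ask whether anything besides the loop's body went missing. A deletion misleads when its endpoints reach into an ordered hinge and remove a residue that positions the substrate, which is a particular risk with boundaries borrowed from another species. One lost arginine can then make an entire loop look essential.

That has not happened here. Both cuts lie well inside the disordered stretch, with six residues to spare on each side, and our own structure shows that the ordered contacts are retained. This is already an interior deletion. There is no missing boundary contact to restore, so I have no reason to order add-backs or hinge mutants.

I will analyze it in the ordinary way. I will plot conversion against enzyme concentration, read off how much of each protein gives equal conversion, and report the ratio alongside the melting curves, which argue against misfolding. My conclusion will be that the loop's body probably contributes to excision of this lesion under our assay conditions.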